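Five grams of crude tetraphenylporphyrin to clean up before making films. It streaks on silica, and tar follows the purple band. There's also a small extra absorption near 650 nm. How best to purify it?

Wash it with methanol, oxidize with DDQ, then filter through alumina and crystallize. The extra absorption is probably tetraphenylchlorin, which barely separates by chromatography but which DDQ converts to your product. Pure TPP also has a weak band near 647 nm, so look for it being stronger than the one near 590 nm.

- Stir the crude in about 100 mL of methanol, filter and wash until the washings are pale. This removes much of the tar and any residual acid, a common cause of streaking.
- Dissolve it in about 600 mL of ethanol-free chloroform, add roughly 1 g of DDQ in a little toluene and reflux in a hood for up to three hours, until the 650 nm band stops shrinking. Keep DDQ dry, since water releases HCN.
- Pass the warm solution through about 100 g of neutral alumina in a sintered funnel, rinsing with dichloromethane. Stop before any brown material comes through.
- Concentrate to about 50 mL, slowly add 100 mL of methanol and chill. Collect the purple crystals and dry them under vacuum.

If tar persists, repeat with fresh alumina and 1:1 dichloromethane/hexane. Should the solution turn green, a little triethylamine will restore the free base. Before making films, check by proton NMR that the chlorin signal near 4.2 ppm has gone.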